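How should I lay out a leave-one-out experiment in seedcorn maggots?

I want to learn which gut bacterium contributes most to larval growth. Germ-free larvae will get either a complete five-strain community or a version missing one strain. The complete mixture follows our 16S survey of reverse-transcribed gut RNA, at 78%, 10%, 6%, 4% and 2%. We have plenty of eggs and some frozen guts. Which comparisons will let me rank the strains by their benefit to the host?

Best answer: Every comparison depends on the complete mixture behaving like the natural community, so settle that first. Your percentages describe rRNA, and rRNA per cell differs with taxon and growth state. The strain at 78% may be much less common by cell number, and may not even be first. Oversupplying it can make a good set of strains worse for survival than no bacteria. Removing it would then help the larvae, and you could label a useful symbiont harmful because of your recipe.

1. Extract total DNA from replicate gut pools with a bead-beating soil kit, and sequence a 16S region such as V3–V4.
2. Match the dominant genera to isolates from your maggots. Revisit membership, since RNA may have understated a major genus.
3. Calculate each share as the member's mean abundance divided by the sum for all chosen members. Add members if the leader lands far above its surveyed range.
4. Choose a total dose from plate counts of the natural feeding substrate.
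5. Grow the strains individually, bring them to equal viable density in nutrient-free buffer, and mix volumes by share.
6. Test the complete mixture against natural-community and germ-free controls, using survival and weight with dishes as replicates. Normal hatch is not enough, and survival below germ-free signals harm.
7. Culture guts from survivors to check composition. If the mixture performs poorly, lower its dominant member before swapping strains.
8. Once it performs like the natural community, omit each strain in turn, replacing its volume with buffer so the others keep their doses. Rank strains by the loss in weight and survival relative to the complete mixture. A complete mixture diluted to the same total helps separate omission from dose.

Treat step 6 as a real test. The case for DNA recipes rests on little evidence, labs' findings differ, and DNA retains copy-number and dead-cell biases.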